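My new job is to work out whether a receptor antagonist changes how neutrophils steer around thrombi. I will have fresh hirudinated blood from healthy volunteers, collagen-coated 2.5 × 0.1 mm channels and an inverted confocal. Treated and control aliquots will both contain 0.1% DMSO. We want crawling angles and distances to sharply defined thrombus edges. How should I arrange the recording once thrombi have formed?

Solvent effects come to mind first, but the DMSO is matched, so they won't explain a difference between aliquots.

Wanting sharp edges is what could lead me astray. It tempts me to arrest a changing system in order to measure it, and when the change itself generates the stimulus, I lose the response along with the blur.

Here the change is platelet accumulation, which probably keeps an unidentified attractant trailing downstream. If I flush the channel or pause the pump, my control cells will slow and lose their upstream preference. Both aliquots would wander, and I might dismiss an antagonist that works.

So I need thrombi that are still growing under whole blood while I track. I'll stain the blood directly with 1 µM DiOC6 and 2 µg/mL Hoechst and hold the shear at 100 s⁻¹, or 25 µL/min. Ten minutes of growth and twenty of recording require 0.75 mL per channel, plus dead volume. I'll get my edges by segmenting successive frames, and check that the DMSO controls crawl upstream before interpreting the treated cells.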